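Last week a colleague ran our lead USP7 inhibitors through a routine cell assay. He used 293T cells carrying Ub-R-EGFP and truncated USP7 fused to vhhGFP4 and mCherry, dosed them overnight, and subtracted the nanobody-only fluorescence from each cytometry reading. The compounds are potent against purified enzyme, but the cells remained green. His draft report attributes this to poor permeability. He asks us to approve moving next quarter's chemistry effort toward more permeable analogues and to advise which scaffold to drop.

Postpone both decisions and retest the compounds with the R35Q variant of vhhGFP4. The current assay cannot distinguish a compound that never enters cells from one that inhibits USP7 completely. With the original nanobody, even dead USP7 stabilizes the reporter nearly as well as active enzyme. The nanobody-only subtraction accounts for just part of this effect, and subtracting the dead fusion would leave almost nothing to measure. Weaker binding makes the signal depend on catalysis again.

The repeat should proceed as follows.

1. Rebuild the fusion in the order nanobody, mCherry, USP7. Find the arginine just ahead of the conserved framework 2 tryptophan and replace it with glutamine. This costs roughly half the active rescue while removing most of the background. Keep E103Q as a separate fallback, since both mutations together eliminate useful recruitment.

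2. Prepare active, catalytically dead and enzyme-free constructs for each nanobody.

3. Account for expression by binning transfected cells logarithmically on mCherry. Fit a four-parameter logistic to mean EGFP versus mean mCherry, then interpolate M, the mCherry needed to pass an EGFP threshold defined from untransfected cells. Calculate relative activity as M(reference)/M(test).

4. Select the variant with a strong signal and the clearest gap between active and dead enzyme. A bright dead fusion needs further weakening, while an active fusion resembling untethered USP7 has been weakened too far. Require FT671 to lower EGFP before continuing.

5. Establish stable pools, apply each dilution series for 16–24 hours, and fit IC50 values to EGFP relative to untreated cells. Counterscreen with a second tethered deubiquitinase.

Rank the scaffolds on those values. Cellular potency can be hundreds of times weaker than biochemical potency, so the order may change. Compounds that remain inactive merit direct permeability measurements before any redesign. Because this assay uses truncated enzyme and bypasses natural substrate recognition, confirm the preferred scaffold on an endogenous USP7 substrate before committing the quarter's work.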